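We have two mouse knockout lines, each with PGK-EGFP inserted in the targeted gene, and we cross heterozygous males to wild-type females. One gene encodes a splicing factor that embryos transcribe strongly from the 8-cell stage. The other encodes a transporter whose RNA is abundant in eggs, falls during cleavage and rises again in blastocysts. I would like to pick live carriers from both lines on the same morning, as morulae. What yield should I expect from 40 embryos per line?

Plan provisionally on about 20 visible carriers from the splicing factor line and few or none from the transporter line. Identical PGK cassettes can light up at different times, following strong zygotic expression of their host genes. At Pou5f1 that means around eight cells, whereas at Sox2 it means the blastocyst stage.

Start by giving each line its own onset. Use eight cells for the splicing factor and the blastocyst stage for the transporter. Disregard the transporter RNA in eggs, since maternal stores say nothing about activity of the paternal allele.

Then estimate yield as 40 × 0.5 × d, taking the detectable fraction of carriers, d, as near zero before onset and near one afterwards. Book a morula session for the first line and a session around embryonic day 4.5 for the second.

This extrapolates from just two loci, so track a first batch individually beside noncarriers and genotype them to measure d. Accept dark embryos as controls only once the genotypes separate cleanly and about half of each line is green.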